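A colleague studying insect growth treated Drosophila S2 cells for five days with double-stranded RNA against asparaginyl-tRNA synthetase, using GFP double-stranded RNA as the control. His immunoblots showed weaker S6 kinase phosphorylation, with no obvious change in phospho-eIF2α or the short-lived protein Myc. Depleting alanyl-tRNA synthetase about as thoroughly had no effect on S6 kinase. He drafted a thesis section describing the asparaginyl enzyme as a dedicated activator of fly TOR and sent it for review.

The draft assumes that these cells still make protein normally, which the blots cannot show. After days of synthetase depletion, synthesis can be down to about a third while such markers hold steady. Phospho-eIF2α reflects just one way of slowing translation. Myc abundance depends on production and destruction, both of which can adjust, and equal loading masks losses common to all proteins. The evidence for this failure is narrow and comes from human cells, so he must find out directly what happens in his.

1. Measure synthesis on day five, before doing anything else. Give both knockdowns and the GFP control [³⁵S]methionine/cysteine for two hours in medium with full nutrients and serum. Include background wells given 100 µM cycloheximide 30 minutes ahead of the label.

2. Precipitate protein with acid, count the label, and normalize to cell number. Relative synthesis equals (knockdown − background)/(GFP control − background).

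3. Reassess the alanyl comparison. Similar depletion can leave very different amounts of translation. If that knockdown spares synthesis, it offers no evidence of a special asparaginyl function.

4. Deplete TOR and label those cells too. Because TOR promotes translation, this estimates how much of the decline could result from the signaling change.

5. If synthesis has fallen, titrate cycloheximide in S2 cells to bracket the measured loss. Treat for all five days, replacing medium and drug daily, because a brief exposure cannot reproduce prolonged adaptation. Confirm with a mechanistically different inhibitor such as lactimidomycin.

6. Report total S6 kinase as well as the phosphorylated-to-total ratio. Long inhibition can push them in opposite directions.

Should the inhibitors reproduce the phenotype, reduced translation could account for it. Should they fail, general inhibition becomes unlikely, but he must still distinguish selective loss of a regulator from a non-translational role. Until then, the thesis should say that phospho-eIF2α and Myc were unchanged and that synthesis was not measured, without suggesting that a large defect is improbable.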